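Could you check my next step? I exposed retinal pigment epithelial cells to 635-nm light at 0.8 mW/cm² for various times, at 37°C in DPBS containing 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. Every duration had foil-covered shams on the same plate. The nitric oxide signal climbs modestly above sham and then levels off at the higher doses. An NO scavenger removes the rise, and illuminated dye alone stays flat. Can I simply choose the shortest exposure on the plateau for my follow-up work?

The detail that matters is the 8 mM pyruvate in your exposure buffer. Moving cells into clear saline causes trouble when it removes or swaps their fuel. With no substrate the red-light response can vanish, and with succinate it can turn negative, so dose tuning would be premature. Your cells had pyruvate throughout, and a modest rise is what that buffer should give.

Go ahead and read the curve in the ordinary way. For each duration, calculate 100 × (exposed − sham)/sham against its own time-matched sham. Average across independent cultures, and plot the result with confidence intervals beside the raw fluorescence. Dose in J/cm² is 0.0008 multiplied by the exposure in seconds, so an hour gives 2.88 J/cm².

Choose the shortest exposure that sits reliably on the plateau, and use its variation between cultures to size the follow-up. You have already held irradiance constant and checked specificity, so this choice needs no further troubleshooting. Keep the same buffer, irradiance and reading time, and state them with your result.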